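A fly geneticist would expect a permanently active receptor to add signal or, at worst, do nothing. Yet one that raises a phosphorylation signal in cultured cells can depress it in the developing wing. It probably draws a shared partner away from a related receptor already working there.

Cell biologists can be surprised in the opposite direction. A form of the autophagy protein LC3 that cannot take a lipid tail may reach membranes only when the cell's own LC3 cannot take one either, possibly because a competitor has gone. In each case, a component's effect seems to depend on other claims on the same supply.

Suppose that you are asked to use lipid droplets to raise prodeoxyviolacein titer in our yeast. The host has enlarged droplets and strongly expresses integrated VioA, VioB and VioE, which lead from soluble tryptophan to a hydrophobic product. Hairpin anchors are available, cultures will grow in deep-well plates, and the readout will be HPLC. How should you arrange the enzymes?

Any enzymes you anchor will draw on one supply of surface, as the receptors draw on one partner. Like the LC3 mutant, VioE may show its ability only when competitors are absent. Anchoring the whole pathway could conceal a severalfold gain.

Co-anchoring can yield much less than the best single anchor, even with enlarged droplets. Competition is the likely reason, but other laboratories sometimes find no loss, so test it as follows.

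1. Rank the enzymes by their substrates' preference for oil, which puts VioE first.
2. Anchor only VioE, making inward- and cytosol-facing strains.
3. In another strain, anchor only VioA, facing the cytosol.
4. Confirm localization by microscopy. In gentle lysates, proteinase K should digest outward cargo and spare inward cargo.
5. Combine only fusions that beat the parent, and keep a combination only if it also beats the best single fusion.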